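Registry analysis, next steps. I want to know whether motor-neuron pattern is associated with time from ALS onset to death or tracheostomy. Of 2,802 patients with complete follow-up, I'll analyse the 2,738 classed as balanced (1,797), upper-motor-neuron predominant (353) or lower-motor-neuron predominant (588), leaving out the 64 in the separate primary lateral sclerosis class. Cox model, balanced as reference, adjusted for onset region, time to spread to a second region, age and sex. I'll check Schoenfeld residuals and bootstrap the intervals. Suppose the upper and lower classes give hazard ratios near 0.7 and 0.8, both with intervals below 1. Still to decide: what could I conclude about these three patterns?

My first question is whether leaving out primary lateral sclerosis could manufacture the separation. Those 64 patients form their own class, so removing them takes nobody out of the three groups being compared. Had they been included as a fourth category, they would have influenced these hazard ratios only through the shared covariate coefficients and risk sets, and at about 2% of the cohort that influence should be slight. Merging such typically long survivors into the upper-motor-neuron group would probably make it look more favourable still. The exclusion therefore defines the population without plausibly explaining the result.

I then consider time to spread, which is observed after onset and partly reflects the pace of the disease. Adjusting for it asks whether pattern carries information beyond that pace, and may absorb some of the overall association. It also means the model cannot serve as a prediction made at onset. That limits the wording more than it threatens the association. I would keep patients with no recorded spread in the analysis, and check the estimates with spread entered as a time-varying covariate and with it omitted.

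Finally, I would be careful about ranking the two predominant patterns. If most patients have reached the endpoint, the standard error of their log hazard difference is roughly 0.08, against a difference of about 0.13. Both can clearly differ from balanced without clearly differing from each other, so that comparison needs its own bootstrapped contrast.

Provided the residuals are acceptable, I would conclude that motor-neuron pattern is associated with tracheostomy-free survival in these registry patients. Upper- and lower-motor-neuron predominant disease carry about 30% and 20% lower hazards of death or tracheostomy than balanced disease, at comparable age, sex, onset region and time to spread. Balanced disease has the poorest adjusted prognosis of the three. This is a prognostic association, which does not establish causation, show that upper beats lower, or extend to primary lateral sclerosis.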